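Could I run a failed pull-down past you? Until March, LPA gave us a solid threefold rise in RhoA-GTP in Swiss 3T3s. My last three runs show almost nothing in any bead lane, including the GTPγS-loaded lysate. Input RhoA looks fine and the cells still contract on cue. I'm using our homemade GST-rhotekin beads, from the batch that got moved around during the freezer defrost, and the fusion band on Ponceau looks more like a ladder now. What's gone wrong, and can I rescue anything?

Your beads have almost certainly degraded, probably by thawing during the defrost. The ladder suggests proteolysis, and the blank GTPγS lane shows that capture has failed.

1. Discard that batch and make fresh GST-rhotekin, inducing overnight at about 18°C and purifying cold with protease inhibitors. Buy beads if you're rushed.
2. Check for one dominant band near 35 kDa, then compare GDP-loaded and GTPγS-loaded lysate using 20 to 30 µg of fusion each. If intact beads fail, remake the nucleotide and loading solutions.
3. Snap-freeze single-use aliquots in 10% glycerol and store at −80°C.

The three runs can't be rescued, though the inputs remain valid for total RhoA. Spare lysate is worth trying if it was snap-frozen immediately and never thawed. Otherwise, repeat the stimulation, since RhoA hydrolyzes its GTP quickly.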